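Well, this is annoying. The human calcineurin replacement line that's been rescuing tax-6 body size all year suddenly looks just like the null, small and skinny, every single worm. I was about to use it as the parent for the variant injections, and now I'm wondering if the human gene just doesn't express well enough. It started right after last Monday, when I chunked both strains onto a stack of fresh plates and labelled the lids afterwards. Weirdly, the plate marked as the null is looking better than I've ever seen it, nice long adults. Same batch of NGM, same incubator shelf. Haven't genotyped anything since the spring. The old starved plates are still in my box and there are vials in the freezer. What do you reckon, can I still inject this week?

You almost certainly swapped the lids. The rescued line turning small just as the null turned long, straight after labelling, is exactly what a swap looks like, and poor expression wouldn't make the null improve. You can probably still inject this week, once a PCR confirms it.

- Today, lyse six to eight worms from each new plate, plus some from each old starved plate as controls. Test for both the human insert and the null allele. The long worms labelled as null should be homozygous for the insert.
- At the same time, single about ten long L4s or young adults onto labelled plates, and genotype them after they've laid. That gives you a clean parent stock.
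- Chunk the old replacement plate as a backup. It should give you adults in about three days at 20°C, though their well-fed offspring will inject better.

If all the long worms check out, pick L4s from that stock and inject them the next day, provided they're well fed. Genotype the injected mothers after laying for extra assurance. If the plate is mixed, wait for the verified singles' progeny, and thaw a vial only if the old plates are also doubtful, which would cost about a week.

From now on, label the plate bases before chunking and handle one strain at a time.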